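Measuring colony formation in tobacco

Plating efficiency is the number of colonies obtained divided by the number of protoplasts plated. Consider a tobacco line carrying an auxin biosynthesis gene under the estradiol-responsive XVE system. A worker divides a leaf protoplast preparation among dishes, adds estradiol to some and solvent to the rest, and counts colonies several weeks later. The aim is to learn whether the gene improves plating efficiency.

The design also needs untransformed tobacco. Background expression from XVE can supply enough enzyme to increase colony formation, so comparison with solvent alone may conceal a benefit. Plate both genotypes at equal density, leave some dishes untreated, and give others 0, 0.1, 1 or 5 µM estradiol in constant solvent. Test the genotype difference under each condition across three independent isolations, adjusting for multiple comparisons. Apply the series at plating and, separately, just before divisions begin. Later induction can be more effective, although the best time must be established for each species.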